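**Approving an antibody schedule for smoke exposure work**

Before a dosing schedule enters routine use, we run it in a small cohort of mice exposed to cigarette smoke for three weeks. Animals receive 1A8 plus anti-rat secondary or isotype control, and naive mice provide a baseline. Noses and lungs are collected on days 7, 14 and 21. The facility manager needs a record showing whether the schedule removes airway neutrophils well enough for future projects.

1. Set the pass threshold in advance and apply it to Siglec-F+ and Siglec-F− neutrophils individually. Extended dosing can suppress nasal Siglec-F+ cells more steadily, so a total could pass while one population remains.
2. Give fluorescent anti-CD45 intravenously just before euthanasia, and process the organs separately. Around half of lung Siglec-F− neutrophils may be intravascular and need excluding.
3. Stain surface markers, then fix, permeabilise and stain Ly6G, because dosing blocks its surface detection.
4. Divide live, single, extravascular CD11b+ Ly6G+ leukocytes by Siglec-F. Never dump Siglec-F or CD11c, as neutrophils can carry both.
5. Record percentages and absolute numbers by subset, organ and day, since an early pass may not last. Enter 100 × (1 − T/C) with its confidence interval, where T and C are mean treated and time-matched control counts.
6. Name the subsets and days that passed on the approval, because later projects can test only those.
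7. Repeat this check for each new model. Uneven depletion rests on little evidence, and laboratories report differing results.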